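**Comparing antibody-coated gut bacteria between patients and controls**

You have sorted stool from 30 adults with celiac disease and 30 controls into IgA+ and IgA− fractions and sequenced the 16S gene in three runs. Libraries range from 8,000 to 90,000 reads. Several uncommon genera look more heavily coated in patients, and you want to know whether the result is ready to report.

Most people first rarefy everything to 8,000 reads and repeat the comparison. However, the original depth gap within each pair can still influence coating scores, possibly because subsampling cannot restore rare variants lost during denoising. The effect's size and direction are uncertain, so measure it.

1. From the unrarefied counts, record rel_depth = log2(IgA+ reads / IgA− reads). Plot it by diagnosis and run.
2. Rarefy, filter sparse genera within runs, and calculate index = −(log pos − log neg)/(log pos + log neg), using each fraction's relative abundance plus a pseudocount.
3. Test rel_depth and run by PERMANOVA on Euclidean distances, then test diagnosis after both, permuting within runs.
4. Fit index ~ diagnosis + rel_depth + run + age + sex per genus, controlling the false discovery rate. Bootstrap hits and check agreement across runs.

Report results with and without rel_depth, and distrust hits that adjustment removes. If patients and controls barely overlap in rel_depth, resequence to comparable depths or call the comparison confounded.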